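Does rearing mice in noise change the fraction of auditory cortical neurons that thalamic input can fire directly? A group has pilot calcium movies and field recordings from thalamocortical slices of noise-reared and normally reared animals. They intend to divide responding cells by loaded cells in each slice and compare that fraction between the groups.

Begin with what produces a count. At current I, let D(I) cells fire directly and R(I) additional cells fire through cortical connections, chiefly during recurrent bursts called UP states. Calcium signals blur the two together. With N loaded cells and ideal detection, the measured fraction is

f = [D(I) + R(I)] / N.

During UP states R dominates, so a group difference could simply reflect network excitability.

Lowering I isolates D only if direct firing survives below the burst threshold. Often it barely does, probably because a few excitable deep cells can start a burst. Both terms then collapse together. We must therefore hold I high and shrink R another way, which gives the procedure.

1. Center the image on the largest early layer 4 field response. Monitor layer 5 for sustained multiunit activity at 0.5–3 kHz.
2. In normal ACSF, increase I until four pulses at 40 Hz produce UP states on successive trials, and image this reference.
3. Suppress R with ACSF containing about 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate.
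4. Verify that the same I now gives no UP states but an equal early field potential. If bursts survive, decrease I and repeat in both baths.
5. In high divalents, average at least nine trials free of bursts. Count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms, and divide by N.
6. Wash out and confirm recovery.
7. Patch a sample, seeking latencies below 10 ms and jitter below 1 ms, and calibrate detection in cell-attached mode. End with CNQX plus APV to exclude antidromic cells.

Calibrate every slice this way before comparing groups. The result may underestimate D/N, because divalents elevate spike threshold and imaging misses roughly a third of cells that fire on half the trials. The premise about thresholds also rests on little data, so examine a range of currents in both rearing groups.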